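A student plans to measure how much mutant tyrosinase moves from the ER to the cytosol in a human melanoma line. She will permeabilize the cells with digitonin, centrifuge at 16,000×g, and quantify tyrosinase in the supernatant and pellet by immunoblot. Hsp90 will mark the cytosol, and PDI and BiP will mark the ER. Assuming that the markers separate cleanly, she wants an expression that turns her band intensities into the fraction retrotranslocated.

Follow the protein through the tube. Let C be the free cytosolic tyrosinase and e the fraction of it that digitonin extracts. The free protein recovered is F = eC.

A 16,000×g spin removes large structures, but small membranes sediment poorly and can remain with their cargo. Call that contribution M, and call any substrate in large suspended complexes A. The first supernatant gives

S1 = F + M + A.

Therefore F ≤ S1. Because e may be below 1, S1 places no such ceiling on C.

Clean PDI and BiP lanes do not set M to zero, since a marker is blind to membranes that lack it. M has to be removed physically. Whether those membranes are transport vesicles or fragments made by handling, faster centrifugation pellets them. This leads to the procedure.

1. Permeabilize, for example, 2×10^6 cells in 100 µl of buffer with 0.01% digitonin for 10 minutes on ice.
2. Centrifuge for 10 minutes at 16,000×g and 4°C. Retain the pellet, P1, and an aliquot of S1.
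3. Centrifuge the rest for 30 minutes at 100,000×g and 4°C, obtaining P2 and S2.
4. Blot equal cell equivalents for tyrosinase, Hsp90, PDI, BiP and the membrane protein ERGIC-53. S2 should contain Hsp90 and none of the other three markers.

Now S2 ≈ F and P2 ≈ M + A, so

free extracted fraction ≈ S2/(P1 + P2 + S2).

Sedimentation does not show that P2 is enclosed, and clean markers alone do not prove that S2 is free. If the conclusion turns on enclosure, a workable test is 0.3 mg/ml trypsin for one hour at 4°C, stopped with 4 mM TLCK, with purified protein and detergent controls. Enclosed protein survives unless detergent is present.

If P2 holds negligible tyrosinase and ERGIC-53 clears, she can use one spin for this condition. Otherwise she should keep both spins and calculate from S2.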